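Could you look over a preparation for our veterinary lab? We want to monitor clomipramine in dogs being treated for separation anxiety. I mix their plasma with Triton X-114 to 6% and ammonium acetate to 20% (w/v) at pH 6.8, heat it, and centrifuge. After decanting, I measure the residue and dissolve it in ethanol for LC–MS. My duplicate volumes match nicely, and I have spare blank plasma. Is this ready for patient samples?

Check what that residue contains first. At 20% salt, the drug-bearing surfactant can lie between two aqueous layers. Decanting then keeps the bottom one, which dilutes the drug and adds salt to your injection. Duplicates can match because both retain the same unwanted liquid.

1. Process blank dog plasma and locate the viscous phase before pouring. Evidence for this layering is narrow, so confirm it in your matrix.
2. Decant the upper liquid.
3. If you saw three layers, slide a microsyringe down to the floor of the tube and gently remove the lowest one. This is the essential change.
4. Centrifuge again, remove any remaining aqueous liquid, and then measure the surfactant and add ethanol.
5. Repeat with spiked plasma, assaying both removed layers for lost clomipramine.

For routine work, also try 10% salt, which is likely to give two layers at a modest cost in recovery. Clomipramine is basic, so raising the pH to about 10 may compensate. If the surfactant then sits at the bottom, decanting is enough.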